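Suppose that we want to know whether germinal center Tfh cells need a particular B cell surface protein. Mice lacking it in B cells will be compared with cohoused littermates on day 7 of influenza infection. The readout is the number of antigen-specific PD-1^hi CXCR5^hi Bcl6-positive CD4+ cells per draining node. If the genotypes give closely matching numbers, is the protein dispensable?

Differences in background or microbiota are the familiar objection, but cohoused littermates answer it. The weaker link is a phenotype borrowed from a later stage to name cells at an earlier one. Outside the conditions where it was defined, a signature may belong to other cells, whose behavior is then credited to the intended population. Thus, in mutant retinal organoids, dividing cone precursors bearing ganglion cell markers make a dwindling class of neurons appear to proliferate.

Here, cells primed by dendritic cells could fill the gate in both genotypes, concealing a defect in the later step that requires B cells.

Matching counts would therefore leave the question open. Before germinal centers arise, the high gate can contain cells whose Bcl6 merely equals that of intermediate PD-1+ CXCR5+ cells, far short of its mature level. Because this is not seen consistently across laboratories, test it in the controls and add a day 14 harvest. At both times, measure Bcl6 mean fluorescence in fixed high and intermediate gates against naive cells, count germinal center B cells, and image GL7+ IgD-negative areas. Call the protein dispensable only if mutants form centers and match controls in both the number and the raised Bcl6 of their high-gate cells.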